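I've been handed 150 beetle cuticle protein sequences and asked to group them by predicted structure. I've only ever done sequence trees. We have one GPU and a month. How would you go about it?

I'd group them by sequence family first, then compare only the confidently folded domains, because many cuticle proteins are largely disordered and whole models would cluster on meaningless loops.

Remove signal peptides with SignalP and assign families with InterProScan and CutProtFam-Pred. Run LocalColabFold with default alignments, five models and three recycles. Try ten proteins first, but the whole set should take only days. Long glycine-rich repeats can come out as coil because the default search barely aligns them, so where their coverage is thin, retry with Jackhmmer alignments. Treat any recurring fold as a tentative group.

Extract domains with pLDDT above about 70 and low internal PAE, keeping their short loops. Compare all against all with Foldseek in TM-align mode, and cluster hierarchically on one minus TM-score, starting with a cutoff of 0.5. Inspect each group in ChimeraX.

Expect many Rebers-Riddiford proteins to share one fold, so your sequence trees will separate those better. Group proteins without confident domains by composition and repeats.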